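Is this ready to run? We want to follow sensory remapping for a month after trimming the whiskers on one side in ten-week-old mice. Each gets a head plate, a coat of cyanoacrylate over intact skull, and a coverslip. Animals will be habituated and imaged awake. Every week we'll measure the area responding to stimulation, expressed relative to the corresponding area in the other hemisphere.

Variable anaesthetic depth is the standard objection to repeated sensory mapping, but your mice will be awake.

The step I'd reconsider is measuring an area through a film that starts setting as soon as it is spread. With so little time for correction, bubbles can stay for good, and further blemishes may appear during drying. A cyanoacrylate blind patch over the deprived map would exaggerate its shrinkage, while one over the reference map would hide shrinkage or suggest expansion. Experience with this glue is mixed across labs, so it is a risk to test in your hands.

I would pilot NOA61 under the coverslip instead, since it hardens only under UV and lets you fix defects first. Keep the plate glue out of the field and give it ten minutes. Add a small central drop of NOA61, lower the glass, fill from the sides, and remove all bubbles. With the eyes covered, cure for about two to five minutes at 310–330 nm, having tested the lamp. No chemical clearing is needed. Confirm that both sensory regions are unobscured that day and at each weekly session.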